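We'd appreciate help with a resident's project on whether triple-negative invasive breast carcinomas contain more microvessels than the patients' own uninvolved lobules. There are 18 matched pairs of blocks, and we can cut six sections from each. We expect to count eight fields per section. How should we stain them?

Most people would reach for CD31 alone. It finds invasive carcinoma vessels, but uninvolved lobules can contain CD36-positive capillaries that show neither CD31 nor von Willebrand factor, tilting the comparison toward the tumor. Labs differ on this, so first stain three pairs for CD31, CD36 and laminin together. Verify CD36-only vessels by a laminin sheath plus a lumen or single-file red cells. Counting verified vessels with either marker may close any gap. Start there if CD31 misses an appreciable share, and otherwise stay with CD31 for all 18 pairs.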